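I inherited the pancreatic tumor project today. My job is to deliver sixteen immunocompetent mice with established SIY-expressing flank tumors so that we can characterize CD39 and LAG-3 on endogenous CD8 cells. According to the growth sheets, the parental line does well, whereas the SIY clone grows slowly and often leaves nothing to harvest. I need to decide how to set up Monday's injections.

I should give each mouse 200 µg of depleting anti-CD8 intraperitoneally at implantation and never redose. That takes 3.2 mg plus excess. Raising the cell number would leave early CD8 rejection intact, whereas this could get all sixteen established.

Three weeks should bring back a rich CD8 infiltrate carrying exhaustion markers, probably because antigen outlasts the antibody. Support comes from one model, so I'll pilot against isotype and follow blood counts. Any later immunotherapy will need undepleted treated controls and CD103 staining, since restored numbers don't guarantee restored responsiveness.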